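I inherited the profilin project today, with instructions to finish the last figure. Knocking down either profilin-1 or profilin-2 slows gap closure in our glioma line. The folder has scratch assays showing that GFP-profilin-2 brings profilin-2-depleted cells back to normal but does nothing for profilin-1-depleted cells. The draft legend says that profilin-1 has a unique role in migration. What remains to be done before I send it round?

That legend rests on one failure, and the protein that failed had GFP attached. My instinct is to trust it because it rescued its own knockdown in the same assay. But a fusion with weakened binding might manage profilin-2's usual workload and still fall short of profilin-1's. Native profilin-2 could give the opposite answer.

So my main job is to repeat the cross-rescue without the tag. I'll clone both profilins, siRNA-resistant and untagged, into a vector that makes GFP separately. Each knockdown gets empty vector, profilin-1, profilin-2 or the old fusion. I'll blot for expression so I don't blame the tag for a low dose, then compare closure with both unrescued and control cells.

If untagged profilin-2 rescues, it can substitute at that level and the legend goes. If it fails despite adequate expression and self-rescue, while profilin-1 works, I have evidence for a specific role. I'll judge the reverse direction separately.

I can't tell how likely a reversal is, since evidence on that is thin. For now, the legend will say that replacement by native profilin-2 is untested.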